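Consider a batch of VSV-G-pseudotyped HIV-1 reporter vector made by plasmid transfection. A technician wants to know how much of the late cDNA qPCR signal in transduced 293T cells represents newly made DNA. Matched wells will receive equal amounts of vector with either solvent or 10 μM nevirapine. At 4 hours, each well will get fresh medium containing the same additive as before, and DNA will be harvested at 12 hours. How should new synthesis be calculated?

The primers amplify both new cDNA and plasmid carried in with the vector. Let N be new copies per cell and P be plasmid copies per cell. The solvent wells then measure S = N + P.

Treated wells receive the same inoculum and handling, so they contain the same P. If a fraction f of synthesis escapes inhibition, they measure D = fN + P. Subtracting gives S − D = (1 − f)N. At 10 μM, nevirapine strongly blocks late products, so f is small and N ≈ S − D.

Would the medium change require another term? It would matter if it were meant to restart synthesis. Following 4 hours at this concentration, the vector's cDNA synthesis in 293T cells stays suppressed in drug-free medium, and recovery has to be measured before it is used for timing. Here, however, the replacement medium contains nevirapine too. The block is meant to last until harvest, and no recovery term enters either equation.

Normalize both signals to a cellular reference gene, subtract as usual, and report S − D as newly synthesized cDNA.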